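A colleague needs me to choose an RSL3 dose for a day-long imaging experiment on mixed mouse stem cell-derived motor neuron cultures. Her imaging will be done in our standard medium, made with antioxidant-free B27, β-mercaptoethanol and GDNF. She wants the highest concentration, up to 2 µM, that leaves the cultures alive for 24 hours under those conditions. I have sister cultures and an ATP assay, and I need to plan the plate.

RSL3 alongside β-mercaptoethanol (BME) makes me pause, because BME protects these cultures from that drug. If I were asking whether the neurons can undergo ferroptosis, survival in this medium wouldn't settle it, and since labs get different results I'd run curves with and without BME.

But she needs to know what they survive in the medium she will image in. Any protection it gives belongs in the answer. A BME-free curve would describe conditions she won't use, so the BME stays.

1. I'll use the sister cultures at her plating density and age, on the same coating.

2. I'll prepare the standard medium exactly as she does, with the same B27 lot and BME concentration, and use it for all the wells and dilutions.

3. I'll make a twofold RSL3 series from 2 µM to below 1 nM, holding DMSO constant and giving each dose replicate wells.

4. I'll add vehicle wells and cell-free blanks. Wells with RSL3 plus 1 µM ferrostatin-1 will indicate whether any killing is ferroptotic.

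5. I'll apply the drug the way she intends to, incubate for 24 hours, and look at the cells under the microscope before reading ATP.

6. I'll subtract the blank from every reading and divide by the blank-corrected vehicle mean. Then I'll find the highest dose before viability starts to fall, checking that those wells also looked healthy.

7. I'll repeat the plate on an independent differentiation. If no dose kills, I'll confirm that the stock works on known sensitive cells before recommending the top concentration.

My note to her will give the dose together with the exposure time and the full recipe, described as the concentration tolerated in standard medium. That is the number she needs, so I'm running the plate in our usual medium.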